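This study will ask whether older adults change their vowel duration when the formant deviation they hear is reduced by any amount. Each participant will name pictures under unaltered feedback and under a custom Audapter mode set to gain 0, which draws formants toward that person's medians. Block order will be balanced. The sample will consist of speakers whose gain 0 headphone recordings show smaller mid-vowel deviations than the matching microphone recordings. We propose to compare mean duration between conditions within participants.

The primary analysis will be the proposed within-participant comparison. We will average vowel duration for each person and condition, take the difference, and report its group mean with a 95% confidence interval and a paired t test.

We considered whether the gain needs further calibration. A nominal clamp in this mode retains roughly half the measured mid-vowel deviation, with differences among speakers and occasionally no reduction at all. A study that requires fully uniform feedback, or a specified percentage reduction, therefore cannot rely on the gain value. Our hypothesis requires only that heard deviation be smaller than produced deviation, and the recordings establish this for each member of the sample. Incomplete removal leaves that contrast valid.

The conditions will be called "reduced deviation" and "unaltered," and the ratios of heard to produced deviation will appear alongside the gain. A change in duration will be interpreted as an effect of the reduced-deviation condition, and a null result as no detectable effect of the reduction delivered. We will proceed with gain 0 against unaltered feedback, without additional dose finding.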